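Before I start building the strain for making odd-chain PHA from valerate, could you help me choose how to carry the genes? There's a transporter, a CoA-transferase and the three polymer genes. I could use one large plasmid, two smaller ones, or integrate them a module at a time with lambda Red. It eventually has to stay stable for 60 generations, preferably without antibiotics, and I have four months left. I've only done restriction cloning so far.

I would integrate the genes as two modules, after testing them on plasmids. Ordinary plasmids are often lost over 60 generations without selection, especially with the burden of PHA. The tradeoff is lower expression from a single copy.

1. In weeks 1 to 4, clone the polymer genes and the transporter/transferase pair on two compatible, low or medium copy plasmids with inducible promoters. Restriction cloning is fine, though synthesis saves effort. If the pair gives only broken clones, even uninduced, try building it with the downstream genes already on the plasmid, since leaky expression and trace acids in rich medium might trap CoA as a thioester. That risk is unproven for valerate, and smaller if your host consumes valeryl-CoA. Confirm polymer composition by GC, starting with about 1 g/L neutralised valerate, since higher levels can inhibit growth.
2. In weeks 5 to 9, integrate the polymer module first, then the uptake module. Keep that order throughout, because uptake and activation without an outlet may accumulate acyl-CoA and select for mutants. Assuming E. coli, use pKD46 at 30 °C, 50 bp homology arms and an FRT-flanked marker. Extend the arms to about 500 bp if large inserts struggle, and DpnI treat and gel purify the PCR product to avoid template carryover.
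3. In weeks 10 and 11, remove the markers with pCP20, cure the helper plasmids and sequence both inserts. Choose well-separated neutral sites, since nearby FRT scars can recombine.
4. In weeks 12 and 13, passage three cultures without antibiotics. Six 1:1,000 transfers give about 60 generations. Compare PHA content before and after, and check individual colonies with Nile red.

That leaves about a month for setbacks. If integration stalls by week 8, or single-copy yield is too low even with a stronger promoter, use one low-copy plasmid carrying a stabilising locus such as RK2 par. Complementing an essential gene deletion holds a plasmid more firmly, but takes extra strain work. Two plasmids are handy for tuning but are the weakest choice for the final strain.

Before ordering, check that your synthase accepts C5 monomers. If your route needs to condense propionyl-CoA with acetyl-CoA, choose BktB over PhaA.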